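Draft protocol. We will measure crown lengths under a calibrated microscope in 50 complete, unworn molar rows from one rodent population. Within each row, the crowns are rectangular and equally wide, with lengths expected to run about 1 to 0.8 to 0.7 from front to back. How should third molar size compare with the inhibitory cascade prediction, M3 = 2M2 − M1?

Comments. Wear would ordinarily be the first objection, but these crowns are unworn. The draft also lets a single dimension stand for size. That can create false confidence, because repeated measurements never test whether a different definition would change the answer. Indeed, molars can exceed the cascade prediction in length while missing it in area.

For that to happen, width must vary along the row. Here it is constant, so it cancels from every ratio, and area would give exactly the same relative departure. Length is sufficient. The predicted third molar is 0.6 of the first, against an anticipated 0.7, so expect a positive departure.

1. Measure each maximum length in replicate.
2. Calculate D = (M3 − 2M2 + M1)/M1 for each animal, expecting about 0.1.
3. Bootstrap the mean, and report the tooth as larger than predicted if the 95% interval lies above zero.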